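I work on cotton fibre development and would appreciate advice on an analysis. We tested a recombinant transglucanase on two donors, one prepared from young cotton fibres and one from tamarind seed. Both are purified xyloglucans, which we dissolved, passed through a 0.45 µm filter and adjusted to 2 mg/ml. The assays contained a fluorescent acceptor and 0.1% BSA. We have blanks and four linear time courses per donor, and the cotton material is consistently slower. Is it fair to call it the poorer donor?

That is a fair reading at the concentration you tested.

Had you put whole cotton fibres in the tubes, I would have hesitated. Insoluble cellulose appears to trap transglucanase on its surface, so activity can look misleadingly low at 0.1% BSA. I would have asked for a BSA series reaching several percent on both donors, plus a measurement of the enzyme left on the cotton. But you used purified, filtered xyloglucan solutions. The fibres were gone before the enzyme arrived, so extra BSA is unnecessary.

Go ahead with the standard analysis. Correct each fluorescence reading with the blank for its own donor, then obtain one initial rate from each time course. Average the four rates per donor and express the cotton mean as a percentage of the tamarind mean, with a confidence interval.

In the figure legend, identify the donor as cotton xyloglucan and list the reaction conditions, including 2 mg/ml donor and 0.1% BSA. If all four replicates came from one extraction, say that the conclusion applies to that preparation.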